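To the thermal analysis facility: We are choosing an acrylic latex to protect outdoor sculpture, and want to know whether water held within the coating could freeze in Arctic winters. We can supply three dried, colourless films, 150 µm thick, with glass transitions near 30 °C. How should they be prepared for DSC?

Your decision could rest on seeing nothing, and a gradual process also shows nothing when checked too soon. Screens of bacteria-killing viruses overlook late killers for that reason: recording stops before the culture collapses.

Here, water probably needs days to penetrate the film. Adding it in the pan and scanning promptly, even with thermal cycling, gives no freezing bound water peak and roughly 15–50% too little total bound water. You might approve a coating believing that nothing inside it freezes.

Please record dry masses, immerse the pieces in excess deionized water for seven days at room temperature, and bring them submerged. We will seal them hermetically, cycle them, and look between −40 and −50 °C on cooling. Keep spares soaking so that we can retest any negatives.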